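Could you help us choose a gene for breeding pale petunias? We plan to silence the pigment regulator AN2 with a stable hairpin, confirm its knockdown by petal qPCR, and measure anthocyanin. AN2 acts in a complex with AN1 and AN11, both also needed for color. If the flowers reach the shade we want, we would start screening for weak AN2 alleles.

Measure AN1 and AN11 first, since the shade could reflect their loss too. Petals may behave differently, but in fly larval motor neurons, silencing Rbp also costs its partner unc-13 about half its mRNA and two-thirds of its active-zone Unc-13A protein. Compare both partners' transcripts and proteins in silenced and control-hairpin petals at the same stage, using enough plants to resolve a 30–50% decline. If meaningful losses are ruled out, start the allele screen. If either declines, attribute the shade to a combined perturbation and postpone committing to AN2.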